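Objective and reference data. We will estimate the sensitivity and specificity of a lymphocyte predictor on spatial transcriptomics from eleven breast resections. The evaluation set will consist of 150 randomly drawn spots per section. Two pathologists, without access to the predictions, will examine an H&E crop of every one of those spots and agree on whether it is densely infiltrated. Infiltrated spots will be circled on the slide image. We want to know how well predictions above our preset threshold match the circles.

Definition of negatives. Uncircled spots in the evaluation set will be scored as negative. Such a rule causes trouble when a pathologist outlines regions freehand across a breast cancer section and all remaining tissue becomes negative by default. Whole infiltrates can be left out that way, and correct detections are then counted against the predictor. In this study, every scored spot receives its own blinded examination and an explicit verdict. The absence of a circle therefore means that both readers looked at that spot and judged it not densely infiltrated.

Classification. A prediction above the threshold will be a true positive at a circled spot and a false positive at an uncircled one, however strong the prediction. A prediction at or below the threshold will be a false negative at a circled spot and a true negative otherwise.

Reporting. Sensitivity will be true positives divided by circled spots, and specificity will be true negatives divided by uncircled evaluation spots. We will report both for each section and overall, using the labels as delivered.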